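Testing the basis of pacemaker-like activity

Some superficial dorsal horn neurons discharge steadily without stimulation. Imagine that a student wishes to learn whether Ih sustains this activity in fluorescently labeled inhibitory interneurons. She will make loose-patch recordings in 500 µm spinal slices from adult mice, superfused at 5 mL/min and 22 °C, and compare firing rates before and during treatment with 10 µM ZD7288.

The outcome depends heavily on how long she waits. A customary application of 10–20 minutes is inadequate in this tissue, where near-complete block of Ih at this concentration can take well over an hour. Firing that survives a partial block says little about whether the current is dispensable. The lag may reflect slow passage through the slice or slow access to a site inside the cell, but neither explanation has been established.

A suitable protocol begins with 30 minutes of 5 µM NBQX and 20 µM picrotoxin, the final five providing the control rate. ZD7288 is then included in the same solution for 90 minutes. A neuron is classed as inhibited if its spontaneous rate during the final five minutes is no more than one fifth of control. Evoked spikes are excluded, as the drug can make them more numerous.

Inhibition favors a role for Ih, although rundown and actions on other targets could contribute. The student should therefore interleave vehicle recordings of equal duration, and reserve the word "resistant" for cells still above the threshold at 85–90 minutes.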